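A knockdown is meant to reveal what an enzyme does by taking it away. The liver cancer line HepG2, however, contains almost no RNA for the normally widespread chromatin enzyme NSD1. Targeting it there probably yields only noise and off-target changes, and an unchanged cell may be read as proof that the enzyme is redundant.

More generally, a familiar stock has peculiarities unrelated to the reasons for choosing it, and these get reported as properties of whatever is being tested.

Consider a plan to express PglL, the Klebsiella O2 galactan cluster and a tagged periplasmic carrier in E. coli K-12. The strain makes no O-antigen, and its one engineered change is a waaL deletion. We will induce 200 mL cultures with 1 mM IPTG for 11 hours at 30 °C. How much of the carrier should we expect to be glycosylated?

HepG2 is presumed to have machinery that it lacks, while K-12 is presumed to lack machinery that it largely has. A break in wbbL stops O-antigen synthesis but leaves the adjacent genes, which can hinder a foreign pathway by an unknown mechanism. The shortfall would look like a poor carrier or weak induction. Since the trouble here is something present, the remedy is removal.

For PglL with O2 galactan, be prepared for only about 10% conversion despite the waaL deletion. Removing wbbH through wbbL can bring that near 90%, with about twelve times the sugar yield. These sizes are particular to the system, and others convert well with the genes retained. Measure your own host first, dividing the glycosylated ladder's signal by total carrier signal on an unsaturated blot. If the fraction is low, delete the block and compare the hosts under identical conditions.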